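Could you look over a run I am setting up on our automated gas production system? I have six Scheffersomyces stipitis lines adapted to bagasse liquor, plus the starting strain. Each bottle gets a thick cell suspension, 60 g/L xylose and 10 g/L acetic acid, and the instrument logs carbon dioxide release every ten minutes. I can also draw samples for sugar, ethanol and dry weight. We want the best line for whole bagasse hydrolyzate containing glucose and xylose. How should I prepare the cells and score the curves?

The customary approach is to grow everything on xylose and compare the steepest slopes, but both choices hide how quickly cells move from glucose to xylose under acid stress. Your hydrolyzate demands that move, and it may be what adaptation improved. A line with an ordinary peak slope could be your best.

Grow all seven strains in two defined media that differ only in having 50 g/L glucose or xylose. Harvest at the same growth stage with sugar left, since running out of glucose can lift repression. Wash without sugar and load promptly at an optical density of 40–50. Add acid-free bottles, keeping pH and oxygen supply matched.

Keep the flat beginning of every trace. Gas is only a proxy, so use your samples to calculate xylose consumed / (hours × mean biomass), from loading to a shared time before any bottle runs out. Compare lines with the starting strain separately for each growth sugar.

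Evidence for rank reversal is limited, and these paired bottles will show whether your lines do it. If so, follow the glucose-grown order and confirm the leaders in bagasse hydrolyzate.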